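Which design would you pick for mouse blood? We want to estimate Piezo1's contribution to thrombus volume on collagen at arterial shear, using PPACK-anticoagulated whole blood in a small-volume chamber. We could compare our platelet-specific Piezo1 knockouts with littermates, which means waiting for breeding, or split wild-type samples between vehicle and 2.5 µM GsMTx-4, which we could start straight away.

Best answer: The quicker option lets a drug stand in for the loss of one protein. Drugs often catch other proteins too, and the estimate moves up or down according to what those do. Aminooxyacetate, meant to suppress bacterial hydrogen sulfide production, can actually increase release, probably by inhibiting sulfide-consuming relatives of its target.

In human platelets, 2.5 µM GsMTx-4 cuts calcium responses through the ATP-gated channel P2X1 by about 40%. Since P2X1 promotes thrombus growth in whole blood, the error there runs towards overestimation. I'd suspect the same in mice, and you could end up crediting Piezo1 with ATP's work.

Choose the knockouts, since naming Piezo1 needs genetic evidence anyway. If you use the peptide while waiting, don't rely on the vehicle comparison. Load washed mouse platelets with Fura-2, include external calcium and 0.32 U/mL apyrase, and stimulate with 10 µM α,β-methylene ATP. A smaller response under GsMTx-4 would confirm the suspicion. In that assay, also check that the P2X1 antagonist NF449 abolishes the response at 1 µM. If it does, add two flow arms and compare NF449 plus GsMTx-4 against NF449 alone, reporting the difference as P2X1-independent and GsMTx-4-sensitive.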